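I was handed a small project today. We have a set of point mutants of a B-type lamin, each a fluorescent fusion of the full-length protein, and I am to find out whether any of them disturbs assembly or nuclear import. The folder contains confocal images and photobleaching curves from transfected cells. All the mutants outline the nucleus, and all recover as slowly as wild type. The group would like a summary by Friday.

I am tempted to write "no effect," but what else could hold a lamin still at the rim? Its farnesyl group could. A poorly polymerizing protein tethered to the membrane might pass both tests, so the images and curves cannot vouch for each other.

I need to see these proteins without the tether. I will change the CaaX cysteine to serine in every mutant and run those beside the originals. Wild type needs the same change, because losing the anchor weakens rim targeting by itself. Each mutant then gets compared with its matching wild type, in one cell line at similar expression.

I will score localization in about 200 cells per construct at 24 and 48 hours, and bleach rim, nucleoplasm and cytoplasm separately. A defect confined to the unanchored version would suggest that the anchor compensates. Pelleting purified protein will give me a separate check on assembly.

Evidence for this masking is thin, so my pairs must show whether it happens here. Friday's summary will say, "No difference was detected in the farnesylated proteins, but anchoring could conceal a defect."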